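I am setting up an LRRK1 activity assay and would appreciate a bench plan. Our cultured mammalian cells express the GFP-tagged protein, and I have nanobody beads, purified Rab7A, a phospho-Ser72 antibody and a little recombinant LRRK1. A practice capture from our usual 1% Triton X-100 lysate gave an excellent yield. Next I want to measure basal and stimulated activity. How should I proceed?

Change the lysis detergent first. LRRK1 captured from Triton has low activity despite a good yield, so your practice result cannot show that the enzyme works. Either 0.3% CHAPS or 1% digitonin recovers a similar amount with activity closer to that of recombinant protein. CHAPS is cheaper.

1. Make 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Immediately before use, add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
2. Starve the cells of serum overnight, then give 160 nM PMA or vehicle for 30 minutes.
3. Lyse on ice, starting with about 0.5 mL per 10 cm dish for 10–20 minutes. Spin at 11,000–21,000 × g for 10 minutes at 4 °C.
4. Mix 1 mg of cleared lysate with 10 µL of beads for two hours in the cold.
5. Wash twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl, and once in kinase buffer. None of these should contain Triton.
6. Incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C.
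7. Blot for phospho-Ser72, total Rab7A and LRRK1. Calculate specific activity as (phospho-Rab7A / total Rab7A) / LRRK1 signal.

Use kinase-inactive LRRK1 to establish background, and expect roughly sevenfold stimulation by PMA. The detergent effect rests on little data and its mechanism is unknown, so begin by assaying matched Triton and CHAPS preparations alongside your recombinant enzyme. If plenty of captured protein gives far less activity than that standard, question the detergent first.

You can keep your old buffer for blotting cellular phospho-Rab7A directly. CHAPS and digitonin release only about half as much total and phosphorylated Rab7A, so raw bands from different detergents are not comparable.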